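Dividing by a control removes unwanted variation only if the control has no special weakness in some samples. Where it has one, those samples score too high or cannot be scored.

Screens of viral entry illustrate this. The envelope protein VSV-G is treated as a universal control, yet some cell lines resist it while admitting other envelopes, probably because its particular entry route is blocked. Dividing by it inflates their scores, and discarding them loses real positives.

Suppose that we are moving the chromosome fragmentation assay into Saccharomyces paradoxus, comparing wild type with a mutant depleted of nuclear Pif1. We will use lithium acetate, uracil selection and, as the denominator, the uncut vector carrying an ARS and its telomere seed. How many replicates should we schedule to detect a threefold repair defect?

Replication reduces scatter, but cannot remove a bias in the denominator. Our circle, like VSV-G, is presumed to work everywhere, and the mutant could be its resistant host. A threefold shortfall in circle colonies would erase a threefold defect in every replicate.

In S. cerevisiae pif1-m2, such a circle can give no transformants even though it needs no repair, probably because of the seed. For S. paradoxus this is only a suspicion, so settle the control before the schedule.

1. Pilot both strains with 100 ng each of the circle and a seed-free CEN/ARS plasmid with the same marker, in separate transformations.
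2. Compare raw counts. A mutant-specific shortfall of the seeded circle disqualifies it. If both plasmids fail, check competence and selection.
3. Unless relative yields match across strains, use the seed-free plasmid throughout, remeasuring wild type because the change shifts its efficiency too.
4. Set replicate numbers from the scatter in those ratios, with at least three independent experiments.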